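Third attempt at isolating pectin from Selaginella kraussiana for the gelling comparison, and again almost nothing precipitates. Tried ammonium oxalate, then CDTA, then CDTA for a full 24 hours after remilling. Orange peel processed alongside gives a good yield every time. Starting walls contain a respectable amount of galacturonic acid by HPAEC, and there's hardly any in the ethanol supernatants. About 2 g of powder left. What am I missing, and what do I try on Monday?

My best bet is that the pectin is still in the residue. Spikemoss pectin comes out poorly in chelators, even over 24 hours, and more readily in strong alkali. That's less certain for your species, and much may stay behind even then, so test it small. Oxalate and CDTA both work by removing calcium, so all three attempts tested much the same thing. The orange peel shows your reagents work, and the nearly empty supernatants argue against failed precipitation. Less likely, it's being lost on a filter or during dialysis, if you use either.

On Monday, measure galacturonic acid in any old residues, and set up four 50 mg portions of powder in 2.5 ml each. Give one 4 M NaOH with 0.1% sodium borohydride for 24 hours at room temperature, wearing goggles and gloves, then spin and neutralise the extract on ice in a fume hood. Give the second dilute HCl at pH 2 and 85 °C for two hours. Give another 50 mM sodium carbonate with 20 mM borohydride overnight at 4 °C. Repeat CDTA on the fourth as your baseline. Assay each crude extract and washed pellet before any cleanup, which separates poor extraction from later losses. If the CDTA extract is rich after all, follow it through each step to find the loss.

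If acid works, scale up with 1 g, bring the cooled extract to about pH 3.5, concentrate it and add three volumes of ethanol. Chill overnight and centrifuge, since small precipitates vanish on cloth. Acid is the better route for gelling because it retains much of the methyl esterification, although it trims side chains. If only NaOH works, neutralise and dialyse before precipitating, and expect plenty of xylan and mannan, which may need separating by anion exchange. NaOH and carbonate strip the esters, so you'd be limited to comparing calcium gels. Whichever you use, treat the orange peel identically.

If none releases much, digest the washed carbonate pellet with endopolygalacturonase. Released fragments would confirm bound homogalacturonan, although they won't gel. Mild acidified chlorite followed by re-extraction is then worth trying in case phenolics are holding it, at the risk of some oxidation.

Check the arithmetic before committing the rest. A 3% yield from 1 g gives only 3 ml of a 1% gel, so plan on 200 µl gels scored by tube inversion, and start collecting more shoots now.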